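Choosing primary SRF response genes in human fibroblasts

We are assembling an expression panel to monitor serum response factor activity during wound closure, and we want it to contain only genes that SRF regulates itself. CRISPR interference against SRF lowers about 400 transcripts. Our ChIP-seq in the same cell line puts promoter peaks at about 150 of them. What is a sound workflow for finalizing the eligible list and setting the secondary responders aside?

Keep any responsive gene with a proximal SRF motif under consideration, whether or not it has a peak. Conventional ChIP can overlook occupied sites, and for some mammalian factors these lie mainly in closed chromatin. Their function is largely untested, and SRF may behave differently. To find out, take independently mapped sites and compare accessibility and start-site distance between those your ChIP catches and those it loses.

Begin with a motif search of every promoter, including the first transcribed bases. Accept promoter peaks over motifs as likely direct, disregarding broad gene-body enrichment. Set aside genes with neither feature as likely indirect. List motif-only genes as unconfirmed candidates, since chance matches happen, and rank proximal sites and cytoskeletal genes highest. Strong public ChIP data may support many of them, but absence there too is no reason to reject one.

Before admitting a remaining candidate, edit its motif or use UV footprinting. Bound proteins change how adjacent pyrimidines dimerize, SRF's motif contains such pairs, and no antibody or crosslinking is involved.

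1. Irradiate cells and purified DNA, then prepare replicate CPD-seq libraries. Use targeted capture to get adequate depth, including your training regions.
2. Scale each library by its total dipyrimidine reads. Across both strands of each motif and its flanks, derive cell − naked and log2[max(cell, 10)/max(naked, 10)] per position.
3. Assemble established sites as positives, and as negatives several thousand motifs lying at least 100 bp within coding regions. Let information gain pick positions, including both enhancement and suppression.
4. Fit a classifier, such as a random forest, and score every captured motif. Evaluate cross-validated misses and false calls, as ROC area can look excellent despite them.
5. Verify that the signal is lost in SRF knockout cells kept out of training. Compare knockdown responses among genes supported by footprints, ChIP or both.

Subtle footprints may go undetected, and occupancy alone does not demonstrate control, so confirm key panel genes by editing the site.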